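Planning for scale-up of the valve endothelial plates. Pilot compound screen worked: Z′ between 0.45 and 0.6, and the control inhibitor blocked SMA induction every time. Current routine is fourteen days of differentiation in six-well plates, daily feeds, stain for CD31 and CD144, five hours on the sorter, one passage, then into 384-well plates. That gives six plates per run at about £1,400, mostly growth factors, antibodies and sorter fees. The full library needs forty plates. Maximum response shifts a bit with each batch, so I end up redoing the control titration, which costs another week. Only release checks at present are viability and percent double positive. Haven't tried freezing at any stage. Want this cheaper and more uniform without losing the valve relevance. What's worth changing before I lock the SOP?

The biggest gain would be a frozen, pooled bank, so that you titrate once and screen the whole library on one lot. Forty plates means seven current runs, about £9,800, and I'd bank enough for 55 to cover repeats and hit confirmation.

Before banking, stain for LEPR and CLDN5 (extracellular epitopes, with a vascular positive control). Both your gate and CD144 beads retain vascular cells, which could shift the response between batches. If CLDN5+ cells are plentiful or variable, pilot sorting CD144+ LEPR+ CLDN5− cells instead. This enriches endocardium, including valve, but may not suit every line, so confirm by qPCR and recheck yield.

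Use your next run to test freezing and, if vascular content is low, magnetic selection side by side. Split the harvest between the sorter and CD144 beads, which should be cheaper and quicker if nearly all your CD144+ cells are also CD31+. After the usual expansion, freeze half of each at 1 to 2 million cells per mL in CryoStor CS10 or 10% DMSO medium. Compare fresh cells with those thawed directly into 384-well plates or given 48 hours of recovery. If they freeze poorly, try banking progenitors.

Next, test one extra passage, which could halve the differentiations needed, provided valve identity holds. Buy single lots of growth factors and matrix. Flasks and alternate-day late feeds are worth piloting, but leave early patterning alone.

Qualify each batch before pooling at thaw. Add percent CLDN5+, valve markers such as NFATC1 against your pilot cells (not NPR3, which valve endothelium lacks), low baseline SMA, a minimum induction window, inhibitor IC50 within about threefold of the pilot and Z′ of at least 0.5. Your Z′ has little headroom, so keep 16 wells of each control on every plate and normalise within plates.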